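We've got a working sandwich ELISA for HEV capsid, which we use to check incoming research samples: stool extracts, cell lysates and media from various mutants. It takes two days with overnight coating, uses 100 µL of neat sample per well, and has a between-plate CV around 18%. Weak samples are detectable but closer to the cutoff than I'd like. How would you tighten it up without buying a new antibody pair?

I'd start with a shared calibrator and an antibody retitration.

1. Run a duplicate ORF2 standard curve and weak positive on every plate, from single-use aliquots, and report interpolated concentrations. A CV near 10 to 12% is realistic.
2. Checkerboard capture (1 to 10 µg/mL) against detector, choosing the best weak-positive-to-blank ratio.
3. Batch-coat, block, stabilise with sucrose and store desiccated at 4°C, making it a one-day assay.
4. Shake incubations and standardise temperature, washing and TMB timing.
5. Check spike recovery and cutoffs for each matrix. Stool and lysates may read better diluted.
6. If sensitivity still falls short, biotinylate the detector and use streptavidin poly-HRP, then try 50 µL samples.

Also compare media with and without 0.5% Triton X-100, since membranes can hide capsid differently between mutants.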